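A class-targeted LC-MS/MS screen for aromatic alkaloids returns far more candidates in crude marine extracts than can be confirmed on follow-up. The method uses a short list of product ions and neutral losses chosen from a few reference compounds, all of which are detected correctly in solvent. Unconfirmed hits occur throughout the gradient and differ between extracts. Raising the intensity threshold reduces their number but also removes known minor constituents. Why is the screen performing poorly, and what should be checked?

The likeliest problem is that the chosen ions and losses aren't specific to the class. Detecting standards in solvent shows sensitivity but never tests what the screen rejects, and an intensity threshold selects only for abundance.

Check these causes in order.

1. Unrelated compounds may produce the same fragments. Losses of water, ammonia, CO and methyl are widespread, and high energies encourage rearrangements. Test each rule against non-target standards, library spectra and an extract lacking the class, then require two or three discriminating ions with consistent ratios.
2. Co-isolated precursors may contribute the fragments. Inspect the MS1 isolation window, narrow it to about 1 m/z and confirm that precursor and fragments coelute.
3. Processing may inflate the count. With high-resolution data, use tolerances of about 5 ppm for precursors and 10 ppm for fragments, subtract blanks, and group isotopes, adducts and in-source fragments.

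To distinguish these quickly, rerun about ten failed hits with narrow isolation and a shallower gradient. Accurate fragments that still track their precursor indicate unspecific rules, whereas those that separate or disappear suggest interference.

Validate the revised screen using low-level spikes in crude extract, including alkaloids not used to design it, and count both misses and false hits. If selectivity remains poor, rank candidates by whole-spectrum similarity and UV absorbance before attempting isolation.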